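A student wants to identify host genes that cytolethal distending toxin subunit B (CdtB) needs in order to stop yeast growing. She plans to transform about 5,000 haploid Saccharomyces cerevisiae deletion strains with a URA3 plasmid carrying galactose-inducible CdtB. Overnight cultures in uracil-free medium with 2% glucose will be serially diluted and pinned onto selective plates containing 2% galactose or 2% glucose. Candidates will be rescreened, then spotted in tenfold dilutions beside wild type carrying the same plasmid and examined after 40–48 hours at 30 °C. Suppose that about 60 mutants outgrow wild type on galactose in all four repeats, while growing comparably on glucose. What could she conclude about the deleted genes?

Growth on these plates reflects how well a strain uses galactose, how much CdtB it makes, and how it responds to that protein. A deletion that lowers CdtB production gives the same larger spot as one that removes something CdtB needs. The glucose plate cannot separate them, because the promoter is repressed there in every strain.

Using galactose as the carbon source offers some protection, since mutants that cannot induce the GAL system at all, such as gal4, should grow poorly and drop out. Partial defects remain, however. Cells coming from glucose must escape repression and then induce strongly, which depends on many chromatin, transcription and signalling genes. Other deletions reduce plasmid copy number or translation. A severalfold drop or a delay in expression could relieve the arrest while leaving enough galactose metabolism for growth by 48 hours. Among 5,000 deletions, such strains could readily supply dozens of hits, and they would repeat faithfully. A list of this size could therefore arise even if CdtB needed no specific host partner.

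A smaller concern is that a transformant carries a damaged plasmid or an unrelated suppressor. This should affect a minority, but would survive repeats made from the same transformant.

She could conclude that these roughly 60 strains are less inhibited by this galactose-inducible construct, but not yet that CdtB needs the deleted genes to act. A substantial share probably affect expression. She should retransform the candidates, include empty-vector controls on galactose, and compare CdtB protein with wild type over an induction time course. A reporter driven by the same promoter on the same backbone would expose general expression defects, and an unrelated inducible promoter would provide an independent check. Strains that remain resistant with wild-type CdtB levels, and regain sensitivity when the gene is restored, are the credible candidates for host requirements.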